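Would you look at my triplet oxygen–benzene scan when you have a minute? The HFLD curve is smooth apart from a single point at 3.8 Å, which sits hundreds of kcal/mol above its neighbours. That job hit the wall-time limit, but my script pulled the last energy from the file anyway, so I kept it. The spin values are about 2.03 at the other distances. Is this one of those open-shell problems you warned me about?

Almost certainly not. The job was killed before it finished, so your script probably picked up an intermediate number, such as an unconverged SCF energy or a reference energy without the dispersion correction. Drop that point. Spin values of 2.03 are close to the ideal 2.00 for a triplet, and the smooth curve suggests the other points are fine.

- Look at the end of the 3.8 Å output to see where it stopped and which line the script read.
- Rerun with more wall time, starting from a converged neighbour's orbitals using MORead and a copy of its .gbw file. Keep the other settings identical so the energies remain comparable.
- Make the script require both SCF convergence and "ORCA TERMINATED NORMALLY", then run it over the whole scan in case another job was cut short.

If the timeout came from an oscillating SCF, the neighbour's orbitals will usually cure it, with SlowConv or TRAH as the fallback.

The new point should land on the curve with a spin value near 2.03. Only if a completed run still sticks out would I suspect a different electronic state. In that case, check the geometry, confirm that both unpaired electrons sit on oxygen, and run an SCF stability analysis.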